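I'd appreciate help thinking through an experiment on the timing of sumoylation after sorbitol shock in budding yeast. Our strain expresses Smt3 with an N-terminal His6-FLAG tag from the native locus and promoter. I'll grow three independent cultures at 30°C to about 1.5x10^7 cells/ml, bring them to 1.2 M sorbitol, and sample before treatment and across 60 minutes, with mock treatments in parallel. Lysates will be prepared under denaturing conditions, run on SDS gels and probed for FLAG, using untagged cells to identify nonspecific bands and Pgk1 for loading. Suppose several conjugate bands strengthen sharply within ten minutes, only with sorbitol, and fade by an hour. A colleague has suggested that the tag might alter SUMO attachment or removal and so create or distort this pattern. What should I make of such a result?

The important detail is that the tag sits at the N terminus of Smt3, expressed from its own promoter. Conjugation uses the C-terminal diglycine, and the activating enzyme and SUMO proteases recognise that tail and the folded core. The N terminus is a flexible extension that tolerates small tags well, and native expression avoids flooding the pathway. Smt3 is also essential, so normal growth with this as the only copy indicates that it is processed and conjugated adequately.

The tag could modestly change overall conjugate levels or chain formation, since the chain-forming lysines lie in that extension. However, the same tagged protein is present before treatment and in every mock sample. To create your pattern, it would have to cause attachment to particular proteins only after sorbitol, then allow the signal to subside, and there is no good reason to expect that of His6-FLAG. A small change in enzyme efficiency might shift the height or decay of the peak somewhat, but would leave the rise and fall intact.

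I would therefore read the result as a real, rapid and transient increase in sumoylation of several proteins after sorbitol shock. The timing fits yeast physiology, with immediate water loss followed by glycerol accumulation and recovery over tens of minutes. Go ahead as designed, quantify the FLAG-specific bands against Pgk1, and plot each culture's time course relative to its matched mock.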